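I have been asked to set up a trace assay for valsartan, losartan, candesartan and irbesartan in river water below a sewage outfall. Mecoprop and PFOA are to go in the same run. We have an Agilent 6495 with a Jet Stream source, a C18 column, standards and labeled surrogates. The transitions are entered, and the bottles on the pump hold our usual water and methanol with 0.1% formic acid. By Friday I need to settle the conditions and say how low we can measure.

Limits quoted from the current bottles could badly undersell this instrument, because I might be giving up about 90% of the sartan signal. Formic acid looks right because sartans respond best as [M+H]+. Yet on a Jet Stream source, most can respond about ten times more strongly with 1 mM ammonium fluoride. Mecoprop and PFOA, measured as [M−H]−, should move by only 20–40%, so the sartans get to decide.

I will start with fluoride in place of the acid and work through these steps.

1. I will check both polarities for each compound.
2. I will prepare a 5 ng/mL mixture for 2 µL injections. It must stay linear after a gain of tenfold or more, or saturation will hide the difference.
3. I will inject replicates with each additive, flushing thoroughly between them. The acquisition windows need to be wide, because retention moves with pH.
4. For each compound, I will divide the mean fluoride area by the mean formic acid area. The tenfold expectation rests on one laboratory and one source design, and some of my sartans may fall short.
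5. If the gain holds, I will keep fluoride and acquire the sartans in positive mode and the other two in negative mode within one run.
6. I will dilute until each weaker transition has a signal-to-noise ratio of 10, to confirm that detectability has improved too. A few tenths of a ng/mL is a reasonable hope for the sartans.

Real extracts need their own check. I will calculate the matrix effect as 100 × (spiked extract area − unspiked extract area) / solvent standard area, aiming for 80–120%. For samples rich in sewage, I can load a mixed-mode weak anion exchanger at neutral pH, wash with methanol and elute with ammoniated methanol. The labeled surrogates stay in, since suppression can survive that cleanup.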